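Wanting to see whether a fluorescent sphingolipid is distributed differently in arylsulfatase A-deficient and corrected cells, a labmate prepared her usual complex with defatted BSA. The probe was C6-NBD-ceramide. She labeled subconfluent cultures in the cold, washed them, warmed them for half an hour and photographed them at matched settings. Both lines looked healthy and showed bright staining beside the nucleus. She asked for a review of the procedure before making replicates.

Her procedure is appropriate, and she should keep BSA as the carrier. Albumin becomes a limitation when the probe is NBD-sulfatide and a weak activity demands heavy loading. That lipid is anionic, which probably explains why the cationic reagent FuGENE HD delivers it several times better. Her probe is ceramide, which is uncharged. There is no reason to assume the same benefit, and the cells' enzyme deficiency does not change the charge of the probe. BSA is a standard, effective way to deliver it, and her signal is already ample.

She can make the replicates with the same cold labeling, wash and half-hour warming period. Probe concentration, cell density and exposure should stay equal between the lines, and an unlabeled dish of each will show the autofluorescence. NBD bleaches readily, so she should focus by transmitted light and keep exposures short. Staining beside the nucleus fits the expected accumulation of this probe in the Golgi, which she can confirm with a Golgi marker before comparing the two patterns.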